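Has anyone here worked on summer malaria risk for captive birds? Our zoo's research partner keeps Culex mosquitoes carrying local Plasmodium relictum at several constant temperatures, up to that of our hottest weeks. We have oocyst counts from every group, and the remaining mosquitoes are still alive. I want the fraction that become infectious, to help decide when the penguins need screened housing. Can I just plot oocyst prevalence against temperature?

Dissect salivary glands at every temperature, and work out what share of oocyst-positive mosquitoes ever get sporozoites there. Take 10–60 per group each day until prevalence reaches a plateau, then divide the plateau by that group's oocyst prevalence. This ratio is the conversion probability.

Your proposed plot assumes that it always equals one. Oocyst counts only register losses up to establishment, however, and infections can fail later. With Plasmodium falciparum in laboratory Anopheles gambiae, conversion is almost complete in mild conditions, drops steeply past 28 °C, and is only around 15% at a constant 30 °C. That last number is loosely supported, and neither it nor the threshold can be assumed for your species. Your dissections will show whether anything similar happens.

Fit separate temperature curves to oocyst prevalence and conversion, then multiply them to get the eventual infectious fraction of survivors. Treat speed separately, and let cool groups run long enough that slow development is not mistaken for failure. Before relaxing any protection for the penguins, repeat the measurement under realistic day and night temperatures.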